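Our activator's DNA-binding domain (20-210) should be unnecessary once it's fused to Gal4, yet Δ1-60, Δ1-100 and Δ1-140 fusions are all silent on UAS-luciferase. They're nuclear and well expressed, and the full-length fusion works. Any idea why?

My best bet is that all three deletions cut into the folded domain, leaving a misfolded remnant that interferes with the fusion despite good expression. They could all share that defect, so removing more may restore activity. Alternatively, residues 1-60, missing from all three, may supply an activation or cofactor-binding surface.

Make Gal4 fusions of Δ1-210, Δ20-210 and 1-60 alone, using a short flexible linker. Try a couple of nearby endpoints too, since the domain may not end exactly at 210. If Δ1-210 works, the remnant was the problem, so map from that construct. If only Δ20-210 restores activity, keep residues 1-19. Activity from 1-60 alone points to an N-terminal activation domain.

If all are silent, the domain probably has a second job, such as dimerization, so keep it and disable DNA binding with point mutations. Include Gal4 alone and titrate the plasmids, since overexpression can squelch a good activator.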